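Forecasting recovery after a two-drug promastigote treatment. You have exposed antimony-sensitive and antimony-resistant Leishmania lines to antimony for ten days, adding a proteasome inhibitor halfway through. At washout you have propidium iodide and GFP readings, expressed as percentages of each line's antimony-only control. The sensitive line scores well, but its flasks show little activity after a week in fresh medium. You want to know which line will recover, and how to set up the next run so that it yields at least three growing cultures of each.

The likely explanation is that the readings count cells that may never divide. Membrane integrity and stored GFP can outlast reproductive capacity, so waiting will not necessarily rescue a well-stained culture. A poorly stained one can recover from a few competent cells. Rank the lines by how often their cultures regrow, using these steps.

1. Set up independent pilot cultures for every line, dose and schedule, with antimony-only controls. Test simultaneous and sequential dosing separately, even if they stain alike.

2. Record live cells per millilitre at washout. Percentages of each line's own control conceal differences in baseline survival.

3. Wash all cultures, fix a deadline such as 21 days, and examine them weekly for motile cells that are increasing in number.

4. Passage the positives to confirm growth. If the controls have not regrown, check the washing, medium and time allowed before interpreting any failures.

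5. Calculate p as cultures regrown divided by cultures followed, with a binomial confidence interval. Use this fraction to compare lines and to check any claim of cross-tolerance.

6. Choose the smallest n for which P[Binomial(n, p) ≥ 3] meets your target. In a spreadsheet, this is 1 − BINOM.DIST(2, n, p, TRUE). For 90% confidence, you need 25 cultures at p = 0.2, 20 at p = 0.25, or four at p = 0.9. Starting only 3/p cultures at the lower rates leaves you short about four times in ten.

7. Recalculate with a more pessimistic p. At 0.1, even 25 cultures fall short more often than not.

8. Keep negative flasks, since recovery can take five weeks. Write "no regrowth by day 42", for example, because you have not shown sterility.

Until the pilot is read, reasonable placeholders for antimony followed by added bortezomib are 20–25% for a sensitive line that stays arrested and about 90% for a resistant line that resumes growth. They have little evidence behind them, and resistance itself is not an established cause of the difference. Other second drugs may allow both lines to recover, and the figures should not be used for intracellular amastigotes.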